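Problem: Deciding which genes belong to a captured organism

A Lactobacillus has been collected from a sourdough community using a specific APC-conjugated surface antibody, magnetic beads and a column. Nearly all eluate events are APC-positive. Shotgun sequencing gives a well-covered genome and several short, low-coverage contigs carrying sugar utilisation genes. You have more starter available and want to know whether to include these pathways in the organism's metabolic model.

Likely cause: The genes may belong to other species that were stuck to the captured cells. Antibody specificity cannot prevent this, and a mixed clump looks APC-positive. Assigning every contig to the target could give it a neighbour's metabolism.

Action: Repeat the capture before building the model. After antibody and bead binding, wash out all serum, which inhibits trypsin, and divide the sample. Suspend one portion in about 500 µL of 0.25% trypsin-EDTA for 15 minutes at 37 °C. This can detach adherent bacteria without sacrificing fluorescence or capture. Keep the other portion in buffer. Pass each over a conditioned column, wash three times, and elute away from the magnet. Plate and sequence both.

Interpretation: Contigs that lose coverage relative to the target chromosome after digestion probably came from attached cells and should be left out. Confirm any that persist in a colony-purified isolate.

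Limits: Trypsin tolerance is not established for most antigens. Compare target recovery between the portions by cytometry, and use a briefer incubation if the treated one yields less.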